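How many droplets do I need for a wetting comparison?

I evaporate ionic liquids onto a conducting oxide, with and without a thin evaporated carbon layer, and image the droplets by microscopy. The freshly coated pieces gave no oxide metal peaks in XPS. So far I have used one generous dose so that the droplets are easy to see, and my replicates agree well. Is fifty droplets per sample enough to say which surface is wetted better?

Before counting, confirm that the carbon is still in place. The liquid can push it aside or lift it, which XPS taken beforehand cannot reveal. Measuring opened areas probably makes carbon look too much like the oxide. The size of that bias is unknown, and all your replicates would share it.

1. Deposit 25, 50, 100, 150, and 200 monolayers of each liquid on coated pieces and separate bare ones. Keep an undosed piece of each.
2. Search between droplets and inside pinholes by SEM at 20,000–100,000×. Warning signs are oxide grain texture, pulled-back carbon, and tiny droplets among large ones.
3. Test doubtful spots by AFM for steps matching the coating thickness. Returning metal peaks in XPS also indicate damage, but liquid can hide them.
4. Compare surfaces at a shared dose below the first damage, avoiding coating edges, where liquid creeps underneath.

For imidazolium salts on 20 nm of carbon over indium tin oxide, expect trouble by around 200 monolayers, or 100 for a short-chain triflate. That guidance rests mostly on qualitative imaging, so let your own images set the limit.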